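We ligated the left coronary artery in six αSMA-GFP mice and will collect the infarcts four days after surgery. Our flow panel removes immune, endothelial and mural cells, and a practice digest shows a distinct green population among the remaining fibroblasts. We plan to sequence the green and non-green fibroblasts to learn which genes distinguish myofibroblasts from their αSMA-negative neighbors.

A fibroblast switching on αSMA can contain the protein days before GFP becomes detectable, so work out where such cells land.

Let p be the αSMA-positive fraction of fibroblasts, s the fraction of those showing GFP, and v the fraction of green cells containing αSMA. Double-positive cells make up ps of the total, so all green cells make up ps/v. The negative tube receives the remaining 1 − ps/v, including missed myofibroblasts amounting to p(1 − s). Its contamination is therefore:

c = p(1 − s) / (1 − ps/v).

At day 4, expect v near nine tenths but s near one fifth. If p is one half, nearly half your comparator consists of myofibroblasts, which dilutes expression differences.

These expectations rest on limited evidence from one line, with lag inferred, so measure all three quantities by co-staining GFP and αSMA at day 4. Aim for s and v above 90% and c below 10%. Otherwise, sort fixed cells on αSMA antibody after piloting RNA quality, or validate a later harvest, such as day 10.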